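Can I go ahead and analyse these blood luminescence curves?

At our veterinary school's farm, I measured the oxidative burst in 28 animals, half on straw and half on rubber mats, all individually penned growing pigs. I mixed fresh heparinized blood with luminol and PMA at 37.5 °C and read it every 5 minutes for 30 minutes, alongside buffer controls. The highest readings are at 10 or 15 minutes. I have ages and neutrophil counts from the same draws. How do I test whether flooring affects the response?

Yes, you can analyse them as they are. A half-hour recording causes trouble when the signal is still rising at the end. That is the risk with horse whole blood, which peaks at around 50–60 minutes with about 0.9 µM PMA at 37.5 °C and needs at least 90 minutes of recording. Your animals are pigs, and they peaked at the usual time for pigs, with several lower readings afterwards. There is no reason to repeat the runs.

1. Plot each stimulated curve with its buffer control, looking for failed tubes, entry errors or unusually high unstimulated output.
2. Divide every reading by that pig's neutrophil count. More cells give more light, so raw values mix abundance with activity.
3. Settle on the primary test before looking at group differences. A comparison of the whole corrected curves makes the best use of your readings.
4. Fit a mixed model with flooring, time as a categorical variable, and their interaction. Include a random intercept for each pig and first-order autoregressive errors, because neighbouring readings from one tube are correlated. Separate tests at each time would multiply your chances of a false positive.
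5. Compare versions with and without age by AIC or BIC, fitting both by maximum likelihood. You can skip this if the pigs are all the same age.
6. Inspect the residuals, and consider a log transformation if their spread grows with the signal. Then report the flooring differences with confidence intervals.
7. Add peak height and the trapezoidal area from 0 to 30 minutes as supporting summaries. They usually track each other closely, so their agreement is not independent confirmation.

You can keep the same recording length for further pigs under this protocol. Check the curve shape again if you switch species, PMA concentration or incubation temperature.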